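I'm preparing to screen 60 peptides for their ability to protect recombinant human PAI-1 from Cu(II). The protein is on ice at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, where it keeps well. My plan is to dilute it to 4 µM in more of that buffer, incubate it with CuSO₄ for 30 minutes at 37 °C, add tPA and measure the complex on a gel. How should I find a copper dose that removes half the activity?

Change your diluent, because the ammonium sulfate preserving PAI-1 also suppresses its inactivation by copper. Expect half-loss near 150 µM copper at 100 mM salt, but above 1000 µM at 250 mM.

Keep the stock cold in its present buffer. Immediately before incubating, mix 20 µL with 30 µL of pH-corrected 17 mM MOPS containing the copper, giving 100 mM salt. Test 5–1000 µM final copper, divide each background-subtracted complex band by an identically incubated copper-free control, and interpolate 0.5 against log dose. Those midpoints are rough, so pilot both buffers to confirm that dilution restores sensitivity.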